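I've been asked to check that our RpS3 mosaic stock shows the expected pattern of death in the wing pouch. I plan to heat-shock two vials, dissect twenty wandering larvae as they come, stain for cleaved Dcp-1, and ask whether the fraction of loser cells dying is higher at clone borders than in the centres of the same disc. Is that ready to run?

Taking larvae as they come leaves the makeup of my sample to chance. That causes trouble when the members differ in the measured quantity and their proportions change between the things compared. Plankton surveys can show cooling in a warming sea, probably because the ships' routes drift into colder water.

My sample will mix the sexes, and Minute cells cover much less of the pouch in males. A coverage comparison could be badly skewed, and my own discs may well split into high and low groups.

But each disc supplies both sides of my comparison, so borders and centres have exactly the same sex ratio. Border death shows no detectable sex difference anyway. I'll dissect as planned, image the full depth, and compare the paired fractions.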